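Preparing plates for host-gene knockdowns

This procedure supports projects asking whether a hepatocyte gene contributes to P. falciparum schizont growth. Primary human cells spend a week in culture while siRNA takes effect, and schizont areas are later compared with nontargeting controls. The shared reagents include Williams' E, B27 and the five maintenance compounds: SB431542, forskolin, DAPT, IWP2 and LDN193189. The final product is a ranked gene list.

1. Begin with serum-free Williams' E and B27. Avoid adding all five compounds, since the well-differentiated cells tend to carry small schizonts, which can obscure knockdown effects.
2. Pilot additives separately and judge day-five parasite area, because host condition cannot predict it. Try 0.5 µM IWP2 or 5 µM DAPT.
3. Require any mixture to outperform both the base and its best constituent, because individually useful compounds can fail together. Match donor and sporozoites so that only the medium differs.
4. Settle the medium before screening, since every gene's rank depends on control growth.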